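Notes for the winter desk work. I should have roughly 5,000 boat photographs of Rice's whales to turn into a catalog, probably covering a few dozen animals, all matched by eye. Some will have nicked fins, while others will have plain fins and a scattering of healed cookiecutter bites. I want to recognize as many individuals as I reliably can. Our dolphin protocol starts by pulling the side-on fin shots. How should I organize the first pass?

I should save every frame with a readable fin or body mark, at any angle or range. Sunken bite scars can stand out when these whales are seen obliquely, and they are often the main thing distinguishing a plain-finned animal. The dolphin protocol could throw out my best evidence for those whales. I'll drop only what is too far off, blurred or partial to show detail.

I need two quality columns, one for focus and contrast, and another that also counts fin angle and visibility. That way an awkward fin won't condemn a good picture. Neither column tells me whether a scar is legible, so I must look before rejecting anything.

Each whale gets its best left and right views from several directions. A match needs a second examiner's agreement and one conspicuous feature, with multiple body marks if the fin is plain.

Angle itself may not be what helps, so I'd compare paired views of the same scars before changing how we shoot. This winter, I'll sort by what I can read.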